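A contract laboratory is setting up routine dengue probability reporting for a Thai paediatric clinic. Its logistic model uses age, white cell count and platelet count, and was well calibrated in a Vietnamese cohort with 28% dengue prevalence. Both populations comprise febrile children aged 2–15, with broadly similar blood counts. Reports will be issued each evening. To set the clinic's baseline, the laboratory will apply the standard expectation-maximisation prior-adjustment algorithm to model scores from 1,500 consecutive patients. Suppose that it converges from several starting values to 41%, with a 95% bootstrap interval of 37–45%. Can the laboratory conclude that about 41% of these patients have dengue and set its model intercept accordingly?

Let's start with what the algorithm does. It finds the mixture of dengue and non-dengue patients that best explains the Thai scores, assuming that each group looks as it did in Vietnam and only their proportions have changed.

We can set aside the numerical worries. The likelihood is concave in the prevalence, so agreement between starting values is expected, and 1,500 consecutive patients give reasonable precision with little room for selective sampling. But the bootstrap repeats the same assumption in every resample, so its interval cannot reveal bias from that assumption failing.

Do we have grounds to think it holds? Calibration in Vietnam tells us about Vietnamese patients. Matching ages helps, but similar overall blood counts don't establish similarity within each diagnosis, which is what we need. Indeed, if the score distributions were identical, the algorithm would return about 28%. The extra 13 points come entirely from Thai scores looking somewhat more dengue-like.

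So we ask what else could produce that shift. Platelet and white cell counts fall over the first several days of dengue, so children presenting later would score higher at the same prevalence. The other fevers matter too: chikungunya, scrub typhus and other viral infections can lower one or both counts, and their frequencies vary by place and season. The algorithm would count an excess of these as extra dengue. With only three predictors and overlapping groups, a modest shift in counts could move the estimate considerably while leaving the populations broadly similar. Resetting the intercept would then build that error into every evening's reports.

We therefore can't conclude that about 41% have dengue. It may be right, but the risk of mistaking a different case mix for higher prevalence is unresolved. We should test a random sample of about 300 clinic patients, using PCR or NS1 with serology appropriate to illness day, which would give prevalence to roughly six percentage points either way. We can then set the intercept from those diagnoses and check the calibration slope before reporting begins.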